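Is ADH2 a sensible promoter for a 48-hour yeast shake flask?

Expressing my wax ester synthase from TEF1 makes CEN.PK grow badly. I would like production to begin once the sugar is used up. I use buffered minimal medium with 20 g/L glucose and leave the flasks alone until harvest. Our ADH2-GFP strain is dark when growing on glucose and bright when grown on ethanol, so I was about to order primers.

Try SSA1 first. Brightness in ethanol-grown cells does not tell you what happens after the diauxic shift, and in minimal glucose batches ADH2 can give some thirty times less expression. SSA1 output builds through the shift to a maximum around 48 hours, while HXT7 tops out around 24. Compare matched GFP fusions of all three in your own flasks, from early growth to harvest. Then put the synthase behind the two that best combine low early and high late expression. Measure titre as well as growth, since SSA1's case rests on sparse reporter evidence.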